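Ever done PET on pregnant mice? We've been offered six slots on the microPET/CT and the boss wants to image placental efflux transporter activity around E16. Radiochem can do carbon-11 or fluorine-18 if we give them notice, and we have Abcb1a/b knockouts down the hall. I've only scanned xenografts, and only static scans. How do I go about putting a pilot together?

I'd scan three wild-type and three knockout dams dynamically with (R)-[11C]verapamil, a well-characterised P-gp tracer. Mate knockouts to knockout males, because the placental barrier has the fetal genotype. [11C]Metoclopramide is worth considering if you later want to detect partial changes in activity, but check its fetal signal against knockouts first. Small, less membrane-permeable substrates may bypass mouse placental P-gp through gap junctions between the two syncytial layers, even when they work well in brain. Verapamil's lipophilicity should help, though a flat fetal result could still reflect the tracer.

Give radiochem notice now, confirm protocol cover, and mate about three females per slot, checking pregnancy by weight at E12. Use 1.5 to 2% isoflurane with warming and respiratory monitoring, and place a tail vein catheter before the tracer arrives, since the half-life is only 20 minutes. Start a 60-minute list-mode acquisition just before injecting 5 to 10 MBq in about 100 µL. Reconstruct frames lengthening from 10 seconds to 5 minutes.

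Keep the brain, heart and uterus in view. The brain is your positive control, and the left ventricle gives an approximate blood curve. Compare fetal-to-blood area under the curve per dam, emphasising the first 10 to 15 minutes because radiometabolites build up quickly. Expect a much smaller difference in fetuses than in brain, so treat this as an estimate of effect size.

Placenta and fetus are hard to separate on plain CT, so make the scans terminal, photograph fetal positions, and immediately gamma count weighed fetuses, placentas, blood and brain. Rehearse everything on a spare dam before using a slot.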